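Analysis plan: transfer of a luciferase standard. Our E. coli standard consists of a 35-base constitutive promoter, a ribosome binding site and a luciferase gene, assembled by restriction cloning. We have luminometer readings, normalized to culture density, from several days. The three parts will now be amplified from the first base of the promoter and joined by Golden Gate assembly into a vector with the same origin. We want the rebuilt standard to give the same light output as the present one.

Most people would confirm the three parts by sequencing and assume equal output. However, RNA polymerase also contacts DNA upstream of the -35 box, where changing just the four-base assembly scar can shift expression tenfold or more. We will therefore carry over the original upstream junction if possible. Otherwise, we will insert 36 random bases between scar and promoter in the worst-performing junction we need, screen about two 96-well plates, and retest and sequence clones matching the present standard. We will not substitute an untested "neutral" spacer, because designed spacers also give unpredictable expression.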